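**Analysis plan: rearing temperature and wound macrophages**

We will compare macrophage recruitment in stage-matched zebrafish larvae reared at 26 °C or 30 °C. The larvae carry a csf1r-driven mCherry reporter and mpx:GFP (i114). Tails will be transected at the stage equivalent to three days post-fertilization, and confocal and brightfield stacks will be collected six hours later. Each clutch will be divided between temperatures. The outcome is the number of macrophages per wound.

Cell identity determines whether a direct count is valid. Red counts overstate wound macrophages when the label is mpeg1:mCherry (gl23), because that line also marks some neutrophils. In such larvae, cells filled with both mCherry and mpx:GFP must be reassigned to neutrophils. Here mCherry is driven by csf1r, which is not known to overlap with mpx:GFP at these wounds. We will therefore count red leukocytes as macrophages, with no adjustment.

A scorer blinded to temperature will work through each stack from the end of the caudal vascular loop to the cut edge, counting each cell once. As is routine with csf1r reporters, labeled pigment cells will be excluded by their shape, position and pigmentation. Acquisition settings and thresholds will be identical in both groups.

The larva will be the unit of analysis. We will fit a negative binomial model with temperature and clutch as predictors, and report the ratio of mean macrophage counts with its 95% confidence interval. Individual counts will be plotted by clutch.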